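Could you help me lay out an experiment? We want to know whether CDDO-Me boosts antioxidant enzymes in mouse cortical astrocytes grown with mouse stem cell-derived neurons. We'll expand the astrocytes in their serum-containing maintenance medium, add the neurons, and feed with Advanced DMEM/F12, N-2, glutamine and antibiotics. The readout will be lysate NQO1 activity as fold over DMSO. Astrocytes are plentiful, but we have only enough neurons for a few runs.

Use some spare astrocytes to test the feeding medium before you commit any neurons. In primary human astrocytes, neuronal medium built on Advanced DMEM/F12 raises basal NQO1 through Nrf2, and activators can give almost no induction in co-cultures kept in it. Whether mouse cells do likewise isn't established, so it is worth a plate to find out. Fold over DMSO would conceal a shifted baseline and could leave you thinking that CDDO-Me is inactive.

1. Plate astrocytes alone for three conditions: maintenance medium, your feeding medium, and Neurobasal containing 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Give them 24 hours in these media.
2. Treat each set for 30 hours with 10 nM CDDO-Me or 0.1% DMSO, keeping the solvent matched.
3. Lyse the cells and assay 1 and 2 µg protein, with and without dicoumarol. Subtract the inhibited rate from the total rate and divide by the protein amount.
4. Compare the DMSO activities across media first. Then calculate induction within each medium.
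5. Act on the pattern. If nothing induces anywhere, examine the compound, assay and replication. If induction appears only at 1 µg, dilute your lysates. If your feeding medium preserves induction, keep it. If induction disappears there but survives elsewhere, move to a medium that preserves it, trying Neurobasal/B-27 first. Do this before dropping supplements or adding wells, but don't count an upward trend as a lost response merely because it misses significance.
6. Set up one small co-culture in the chosen medium and check both neuronal differentiation and CDDO-Me induction. If astrocytes respond alone but the co-culture doesn't in that same medium, investigate what the neurons contribute.

Once the small co-culture responds, use its effect size and variability to allocate your remaining neurons, and report activity per microgram beside each fold change.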